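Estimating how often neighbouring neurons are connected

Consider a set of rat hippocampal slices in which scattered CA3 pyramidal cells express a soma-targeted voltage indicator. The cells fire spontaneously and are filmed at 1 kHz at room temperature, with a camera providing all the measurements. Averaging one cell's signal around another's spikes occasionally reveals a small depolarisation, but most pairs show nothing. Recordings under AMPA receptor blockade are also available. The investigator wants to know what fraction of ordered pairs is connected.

A low CA3 connection rate deserves special suspicion when it comes from whole-cell pipettes containing ATP and GTP. These may leak during the approach and suppress transmission, so that even excellent recordings miss synapses. Here no pipette enters the tissue. There is nothing to spill, and the ordinary calculation applies without a comparison of internal solutions.

Keep cells with at least ten spontaneous spikes, as both sources and targets. Normalise each spike-triggered average to the target's own spike height. Count a connection when the response begins within about 2 ms, rises quickly and decays slowly. Check that such responses are absent in unconnected neighbours and disappear under AMPA receptor blockade.

Remove noisy directions and those with optical cross-talk, which is common within 50 µm, from both counts. Then divide the accepted connections by the remaining directions, and give an interval that allows for clustering by animal. Report this as the connection rate among active cells under these conditions, noting that the weakest synapses will escape detection.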